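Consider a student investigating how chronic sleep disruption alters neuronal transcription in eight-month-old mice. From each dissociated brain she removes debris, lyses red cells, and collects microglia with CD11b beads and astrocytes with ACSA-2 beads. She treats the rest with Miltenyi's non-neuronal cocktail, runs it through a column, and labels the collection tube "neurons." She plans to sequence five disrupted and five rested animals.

Neither glial selection targets endothelium, so its removal depends on the cocktail. That reagent can give at least 90% purity, yet it may leave endothelial cells or oligodendrocytes that imitate a sleep effect. Since performance is uneven between laboratories, she should measure Cldn5 and Olig2 against Map2 before and after any adjustment. Endothelial carryover warrants about 10 µL of CD31 MicroBeads with her anti-biotin beads, while oligodendrocyte carryover suggests trying anti-O4 depletion beforehand. She should also measure yield, as a few tens of thousands of cells may require low-input libraries for both groups.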